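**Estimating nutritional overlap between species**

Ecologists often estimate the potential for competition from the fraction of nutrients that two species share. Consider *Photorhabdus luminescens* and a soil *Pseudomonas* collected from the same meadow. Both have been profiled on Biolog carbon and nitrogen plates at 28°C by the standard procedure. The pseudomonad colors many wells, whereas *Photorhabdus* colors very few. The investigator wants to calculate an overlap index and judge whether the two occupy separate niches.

Each positive well arises when respiring cells reduce a dye, so the result depends on the suspending fluid as well as the substrate. The standard fluid, IF-0a, is reported to impair *Photorhabdus* respiration and growth. Tested strains also lacked the ability to use inorganic nitrogen. Either effect can shorten the substrate list and make potential competitors appear to occupy separate niches.

Before calculating anything, profile *Photorhabdus* again in ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8) with 1× Dye Mix A. Supply 0.05% w/v Casamino Acids only when testing carbon sources, and 20 mM D-mannose only when testing nitrogen sources. The pseudomonad can stay in IF-0a unless it too shows inhibition.

Few strains have been examined, so confirm the effect by running the two fluids side by side with matched cells, dye and both supplements.

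Finally, count substrates that reproducibly exceed the negative control. Divide the number respired by both species by the number respired by either to obtain the overlap.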